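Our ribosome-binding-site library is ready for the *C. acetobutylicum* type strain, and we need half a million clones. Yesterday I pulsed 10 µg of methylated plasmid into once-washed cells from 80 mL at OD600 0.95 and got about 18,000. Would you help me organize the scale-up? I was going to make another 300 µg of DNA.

Hold off on the DNA, because your late harvest is the likelier limitation. Grow 400 mL and take it at OD600 0.2–0.25, letting the extra volume replace the lost density. Give the cells two ice-cold anaerobic sucrose-phosphate washes, resuspend in 2 mL and bring to 10% DMSO, which reportedly permits freezing too. Pulse 590 µL with 10 µg of methylated plasmid, recover for at least four hours and plate dilutions.

One pulse could then meet your target. The improvement has not held everywhere, so measure it against your current preparation first, with identical recovery times.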